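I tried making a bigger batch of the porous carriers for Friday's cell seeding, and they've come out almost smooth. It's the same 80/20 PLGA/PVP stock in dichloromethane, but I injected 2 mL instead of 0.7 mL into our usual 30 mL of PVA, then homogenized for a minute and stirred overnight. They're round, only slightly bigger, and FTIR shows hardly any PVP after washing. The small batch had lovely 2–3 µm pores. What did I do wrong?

Most likely, you scaled up the dichloromethane without scaling up the water. Micron pores in this blend need a narrow oil-to-water ratio, roughly 2 to 2.5% by volume, and you went from 2.3% to 6.7%. A 30 mL bath dissolves only about 0.4 mL of dichloromethane, so with 2 mL, most of the solvent has to leave by evaporation. The droplets stay liquid much longer, probably letting PVP escape and the surface heal before the PLGA sets. That fits your FTIR, and more washing won't bring the pores back.

For Friday, the safest route is three separate 0.7 mL batches, each in 30 mL of PVA with your usual beaker and settings, pooled after washing. Start today if you can, and check them by SEM while there's still time for a repeat.

For a single larger batch, put 2 mL into about 85 mL of the same PVA solution. Use a wider beaker to keep the liquid depth similar, and stir uncovered in the hood. Check the size under a microscope and the pores by SEM, since the homogenizer will mix that volume differently. Don't add enough water to dissolve all the solvent at once, because ratios near 1% tend to give submicron pores.

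If a standard small batch also comes out smooth, suspect the stock and make it fresh, as it may have separated or lost solvent. Keep the smooth batch as a comparison for the seeding, and leave time to disinfect the new carriers and soak them in medium the night before.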